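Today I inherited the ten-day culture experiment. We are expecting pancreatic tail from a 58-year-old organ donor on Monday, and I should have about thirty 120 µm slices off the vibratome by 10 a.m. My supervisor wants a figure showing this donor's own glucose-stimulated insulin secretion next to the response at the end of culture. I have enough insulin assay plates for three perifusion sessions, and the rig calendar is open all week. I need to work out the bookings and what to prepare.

My instinct is to book Monday, but the slices will still be stressed from the blade. That temporarily reduces their response to glucose, and three hours of preincubation and flushing are unlikely to fix it. Against such a low reference, day ten could even look like an improvement. I will book the baseline for Tuesday, after about 24 hours in culture.

They need good oxygenation while they recover, so I will avoid submerged transwells and coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin. Each gets no more than three slices in 1 mL. I will make up BrainPhys at 5.5 mM final glucose with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. To restrain digestive enzymes, I will add soybean trypsin inhibitor at 100 µg/mL, aprotinin at 10 µg/mL and chymostatin at 10 µg/mL. The dishes go into a humidified 30 °C incubator at atmospheric oxygen. Feeding every 8–12 hours means coming back on Monday evening.

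At ten on Tuesday, I will start 60–90 minutes of shaking at 37 °C in Krebs with 3 mM glucose. Next I will load three or four slices per chamber and flush with that warm buffer for 90 minutes at 100 µL/min. Around one o'clock, I can begin one-minute fractions, running 3 mM glucose, 16.7 mM, back to low, and finally 30 mM KCl.

For the figure, I will plot each fraction's insulin over the basal mean and compare this donor's two curve areas. I want a flat baseline and distinct glucose and KCl rises, even without two phases. I will inspect absolute insulin too, because leakage would shrink the ratio.

The evidence behind the one-day rest is modest, so my spare session goes to a Monday run on adjacent slices as a check. I will label Tuesday's curve "rested baseline," since I cannot claim it matches secretion in vivo.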